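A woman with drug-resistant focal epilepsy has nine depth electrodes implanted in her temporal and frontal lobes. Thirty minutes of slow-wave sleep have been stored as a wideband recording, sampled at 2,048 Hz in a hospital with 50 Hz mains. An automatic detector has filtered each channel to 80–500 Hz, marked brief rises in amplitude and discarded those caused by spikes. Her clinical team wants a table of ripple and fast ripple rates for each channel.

Passing the detector does not establish that an event lies between 80 and 500 Hz. A short burst spreads its energy across frequencies, so strong activity at 70 Hz can cross the threshold behind even a steep filter. Because it is a true oscillation, spike rejection keeps it. Roughly a fifth of detections can peak below 80 Hz, although evidence for this figure is limited and each laboratory should measure its own.

The essential precaution is to measure frequency on the unfiltered recording and search beyond the detection band. Omitting either makes these bursts look like ripples.

Begin by cutting one second of raw signal centered on each detection. Compute its Stockwell transform, a sliding Fourier transform with a Gaussian window whose standard deviation is 1/f seconds at frequency f. Read the power spectrum when the filtered trace's Hilbert envelope is greatest, and locate the high-frequency peak between 60 and 500 Hz. Look higher as well, because a peak above 500 Hz suggests a sharp artifact.

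Next, find the minimum between 40 Hz and the peak, and the nearest local maximum below that trough. Throughout the envelope's half-maximum width, require trough power below 0.8 times peak power, and peak power above 0.5 times the lower maximum. These thresholds are provisional, so calibrate them against visually reviewed events on your own power scale.

Report three rates per channel: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples from 250 to 500 Hz. Check for second peaks, since a fast ripple may accompany a ripple.

Finally, plot the patient's peak frequencies. If they pile up or stop abruptly at 60 Hz, lower both the peak and trough floors as line noise allows. Check borderline events against raw cycle spacing. Keep the gamma column, since these events may mark epileptic tissue and removing them has not been shown to improve localization.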